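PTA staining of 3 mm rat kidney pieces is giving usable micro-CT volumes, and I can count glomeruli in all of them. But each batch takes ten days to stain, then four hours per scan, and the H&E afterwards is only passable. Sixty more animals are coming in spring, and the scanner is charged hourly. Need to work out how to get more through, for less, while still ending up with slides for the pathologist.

My best move is to shorten the scans and give the pathologist separate tissue. Scanner hours drive the bill, whereas staining is mostly waiting. At necropsy I'll put an adjacent slice straight into formalin for routine processing, which spares the H&E ten days in acidic PTA.

Rat glomeruli are roughly 100 µm across, so voxels of 8 to 10 µm should be enough for counting. I can test that without booking the scanner by reconstructing existing data with 2 × 2 binning and half the projections, then recounting. If the counts hold, I'll try real scans of 45 to 60 minutes. At one piece per animal, that cuts 240 hours to 60 or fewer. The wider field at that voxel size may also fit three or four pieces per scan, with an asymmetric marker to identify them. Stacking beyond the field only saves loading time, though it's worthwhile if unattended overnight runs are cheaper.

For staining, I'll run overlapping batches in individual tubes on a rocker, with at least 20 volumes of PTA changed every two days. Trimming to 2 mm thick should roughly halve the wait, since diffusion time scales with thickness squared, provided that still samples enough cortex.

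If the slides must come from the scanned piece, I'll try buffered Lugol's iodine for one to two days, then destain with 2 to 3% sodium thiosulfate and wash before processing. It's faster and usually kinder to H&E, but glomeruli may stand out less well, and different shrinkage would affect comparisons with my existing counts per volume.

Before spring, I'll pilot this on three or four kidneys, including a diseased one, because sclerotic glomeruli are likely to be missed first. I'll accept short scans if counts fall within about 5% of four-hour scans of the same pieces, and have the pathologist approve the slides. If they fall short, I'll keep PTA and the adjacent slice, and step up to two-hour scans.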